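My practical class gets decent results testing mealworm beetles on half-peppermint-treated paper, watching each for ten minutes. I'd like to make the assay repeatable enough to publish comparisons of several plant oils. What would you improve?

I would standardise the dose first, because oils evaporate at different rates.

1. Apply 0.5 mL of oil in acetone to half a 9 cm filter paper, with acetone alone opposite. Dry both for a fixed five minutes. Pilot 0.01, 0.1 and 1%.
2. Test about 20 to 30 beetles per dose, singly and once each, matched for age and balanced for sex.
3. Use fresh paper and ventilated dishes at 25°C under dim red light, randomising sides.
4. Keep your ten minutes, but film them and score time per side and movement blind, since sedation can distort preference.
5. Run every oil on each of several days, alongside solvent blanks and a peppermint reference.

Compare dose responses with day as a block. Buy one batch per oil with its GC-MS report, as reviewers will want the composition.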